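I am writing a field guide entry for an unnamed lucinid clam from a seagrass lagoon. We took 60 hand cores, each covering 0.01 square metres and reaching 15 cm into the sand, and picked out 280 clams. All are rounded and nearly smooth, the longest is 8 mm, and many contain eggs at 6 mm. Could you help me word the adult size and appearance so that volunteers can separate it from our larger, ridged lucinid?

First establish whether these clams are full-grown. Egg-bearing bivalves can go on growing and changing shape, and all your cores share one depth limit.

1. Work out what you could have overlooked. With no large clams in area A, the 95% upper density limit is about 3/A. Your 0.6 square metres allows five per square metre, or more if they cluster, and says nothing about sand below 15 cm.
2. Dig several broad pits well below that depth, sieving each layer separately.
3. Order all shells by length, including the ridged ones, and plot height and width relative to length. Look for gradual changes in outline and sculpture.
4. Compare larval shells or DNA across sizes, since your two forms might be one species.

If ample deep sand gives the same ceiling, small size becomes a reasonable field character. Until then, write: "Examined shells reach 8 mm, with eggs at 6 mm; full-grown size and appearance are unconfirmed."

This concern comes from a few observations of deep-sea thyasirids, so let the pits show whether it applies to your lucinid.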